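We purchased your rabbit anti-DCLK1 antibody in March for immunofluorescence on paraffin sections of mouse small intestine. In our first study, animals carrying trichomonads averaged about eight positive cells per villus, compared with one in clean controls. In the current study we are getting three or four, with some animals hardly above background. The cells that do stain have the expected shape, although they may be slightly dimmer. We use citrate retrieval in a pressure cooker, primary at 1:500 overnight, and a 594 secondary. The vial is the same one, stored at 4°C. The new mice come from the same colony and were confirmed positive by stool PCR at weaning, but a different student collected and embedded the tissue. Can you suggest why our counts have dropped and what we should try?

My best bet is that the new student sampled a different part of the intestine. The tuft cell response to trichomonads is strongest in the distal ileum, so a more proximal piece could easily halve your counts. Ask where it was taken, and compare villus lengths, since ileal villi are shorter. Check orientation too, counting only full-length villi with attached crypts.

Next is fixation, as delays or a different duration can weaken staining. Lighter colonization is also possible, because a positive PCR at weaning says little about burden at harvest. Antibody deterioration is less likely.

The quickest test is to stain fresh sections from an old positive block alongside the new ones, using identical imaging settings. If the old block is now weak, replace the retrieval buffer and secondary, try the primary at 1:250, and contact us about the vial if that fails. If only the new tissue is dim, try Tris-EDTA retrieval at pH 9. If brightness is comparable but cells remain scarce, the difference is probably real, so check the segment and run protist qPCR on any saved cecal contents. Saved stool can confirm colonization but may miss a partial drop in burden.

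For the next collection, confirm colonization by cecal wet mount, Swiss-roll the last 8 to 10 cm of small intestine, and fix immediately in 10% neutral buffered formalin for about 24 hours.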